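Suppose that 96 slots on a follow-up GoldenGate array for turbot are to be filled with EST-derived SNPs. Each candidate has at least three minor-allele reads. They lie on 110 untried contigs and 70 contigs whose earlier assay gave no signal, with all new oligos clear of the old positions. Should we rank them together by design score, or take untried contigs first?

Returning to a source after a disappointment is risky when the disappointment discredits evidence that its other predictions share. Thus a contig with one monomorphic site yields only about two-thirds as well on a second attempt, probably because the same misleading reads support both sites.

That penalty requires an assay that worked and found no variation. These 70 gave no signal, so their alignments were never contradicted. Such failure is probably local to the oligo sites and barely carries over, and retried contigs yield about as well as untried ones. Putting them last would only pass over good designs. Rank all 180 together and order the best 96.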